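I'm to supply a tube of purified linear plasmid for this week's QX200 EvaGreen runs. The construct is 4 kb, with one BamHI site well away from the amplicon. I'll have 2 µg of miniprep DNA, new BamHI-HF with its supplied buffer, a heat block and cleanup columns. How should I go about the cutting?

BamHI-HF and droplet PCR together make me pause, because enzymes moved out of their rated conditions can fall short unnoticed. This one hardly cuts in EvaGreen Supermix at room temperature, and the surviving supercoils can be undercounted.

For that to affect me, though, the cutting would have to take place in the supermix. I'm handing over purified DNA, so the enzyme will have finished and been removed before the plasmid meets any PCR reagent. It can work in the very buffer and at the very temperature specified for it.

An ordinary digest will do. I'll use 20 U in 50 µL of the supplied buffer for an hour at 37 °C, then clean up and quantify as usual.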